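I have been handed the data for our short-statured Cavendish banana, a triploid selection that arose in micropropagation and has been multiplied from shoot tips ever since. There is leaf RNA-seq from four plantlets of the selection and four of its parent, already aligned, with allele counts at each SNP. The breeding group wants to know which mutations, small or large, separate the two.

My instinct is to keep whatever all four plantlets share, and for point markers I will. But these plantlets may be chimeric or carry different deletions, so one intact plantlet could veto the selection's commonest deletion. Pooling would dilute it too.

For large events, I will take sites heterozygous in every parental sample and scan each plantlet separately for complete or partial allele loss across neighboring genes. Regions seen once stay on my list. Then I will genotype their DNA in dozens of plants and several organs, alongside the parent, and confirm copy number.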